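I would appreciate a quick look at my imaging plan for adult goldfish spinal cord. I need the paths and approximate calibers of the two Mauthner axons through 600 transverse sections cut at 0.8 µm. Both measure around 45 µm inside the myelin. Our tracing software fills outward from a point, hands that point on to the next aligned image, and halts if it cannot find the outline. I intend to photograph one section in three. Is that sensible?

A transferred seed works as long as it lands inside the same axon in the next image. With interiors under about 4 µm, small wobbles and registration errors defeat it so readily that omitting sections increases total corrections. Your axons are over ten times that width, so those disturbances leave a central seed far from the myelin. Go ahead with one section in three. Align the grayscale images, seed each axon centrally, and propagate at 2.4 µm intervals. Afterward, look over both traces for sudden changes in position or area, as you normally would.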